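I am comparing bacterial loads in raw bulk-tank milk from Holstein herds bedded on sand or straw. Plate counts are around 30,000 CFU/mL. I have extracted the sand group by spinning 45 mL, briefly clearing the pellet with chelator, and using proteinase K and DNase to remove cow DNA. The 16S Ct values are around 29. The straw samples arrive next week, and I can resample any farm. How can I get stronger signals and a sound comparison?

Move the chelator to the very beginning, and do so for both bedding groups. Stir 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into each 45 mL sample, then give it 20 minutes at 13,000 × g and 4 °C. You should no longer get a clotted casein pellet. Leave your depletion steps as they are.

Your present treatment may supply enough chelator by calculation, yet it acts only briefly on casein that is already packed around the cells. What remains probably hinders proteinase K. With EDTA added first, a Ct of 29 might become a little over 27, which is three to four times more signal if amplification is efficient.

That gain is why you must resample the sand herds. Changing the order for the straw herds alone could make straw look severalfold worse with no real difference in load.

Treat my estimate as provisional, since it has had little independent checking. This week, run several aliquots from one tank each way, with extraction blanks and diluted templates to reveal inhibition. Then collect both groups together and use a single procedure.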